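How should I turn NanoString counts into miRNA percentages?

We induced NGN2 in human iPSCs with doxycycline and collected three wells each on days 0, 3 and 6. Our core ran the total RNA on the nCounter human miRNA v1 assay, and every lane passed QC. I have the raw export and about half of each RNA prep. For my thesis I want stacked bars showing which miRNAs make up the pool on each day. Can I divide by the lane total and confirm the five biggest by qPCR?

Dividing by the total and confirming the top hits is the usual route, but it only tests miRNAs that the panel saw. The v1 assay can miss miR-124 even when qPCR indicates that it dominates induced neurons. Leaving out a species with share f inflates every other share by 1/(1 − f), so missing three quarters of the pool would make the remaining segments four times too tall. Put miR-124 on your qPCR plate whatever its count.

1. Write down the miRNAs you expect in stem cells and in neurons. Look for each in the probe list and the unfiltered export, and prioritize any that are absent or near background.

2. Add at least two anchors, meaning miRNAs that both platforms measure well. Candidates are miR-302a and miR-96. They may change over time, but must be well above background wherever you use them. Include miR-9 and miR-103 as further checks.

3. Normalize the counts to the positive controls and run qRT-PCR on the same preps. Confirm that fold changes of detected miRNAs agree between platforms, using ΔΔCq against 5S rRNA.

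4. If miR-124 is abundant by qPCR but missed by the panel, calculate this for every well, day and anchor:

   Estimated miR-124 counts = anchor counts × 2^(Cq of anchor − Cq of miR-124).

5. Average the anchors' estimates within each sample and replace the failed reading. Recompute all totals, percentages and ranks, and label that segment as qPCR-derived in every figure.

6. Report the spread between anchors and see whether each alone gives the same ranking.

The conversion assumes similar reverse-transcription efficiencies, near-doubling per cycle and representative anchor probes. Matching fold changes cannot prove all that, so exact percentages need synthetic RNA standards for the target and anchors. Evidence for this gap is limited and its cause is unknown, but your core can test it by running synthetic miR-124 on the panel.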